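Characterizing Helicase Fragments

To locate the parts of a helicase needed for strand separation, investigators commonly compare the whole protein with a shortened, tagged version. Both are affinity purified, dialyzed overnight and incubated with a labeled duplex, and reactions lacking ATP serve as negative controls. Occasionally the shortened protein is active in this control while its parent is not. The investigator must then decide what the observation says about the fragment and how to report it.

Adenine nucleotides absorb strongly at 260 nm, whereas proteins absorb more at 280 nm, so a spectrum can expose nucleotide that has accompanied an enzyme through purification. A motor core may retain enough to unwind DNA. The parent protein cannot control for this, because retention can differ between constructs. Neither rapid unwinding nor inhibition by added ATP excludes it.

1. Determine R, the A260/A280 ratio, for each protein, using its dialysis buffer as the blank. Expect about 0.6 for clean protein. Values approaching 1 suggest nucleotide or nucleic acid.

2. Calculate nucleotides per subunit as n = ε(R − 0.6)/(15,400 − 2,300R), where ε is the molar extinction coefficient of the tagged protein at 280 nm. This assigns all excess absorbance to adenine nucleotide. With enzyme in excess, even one per subunit can far outnumber the DNA molecules.

3. Continue dialysis with fresh buffer until R plateaus near 0.6, and verify by SDS-PAGE that the protein is still present and intact. Test for nucleic acid if R remains high.

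4. Perform the decisive comparison by assaying equal concentrations of original and redialyzed protein, each with and without ATP. Activity that vanishes after dialysis and returns with ATP supports carryover. Failure under both conditions suggests damage.

5. Purify a Walker A lysine-to-alanine version of the fragment identically. Its inactivity argues against a contaminating enzyme. Verify fluorescence signals on a gel.

Nucleases and passive melting become the leading candidates if activity withstands depletion or mutation. Until the checks are complete, report only unwinding "without added ATP." If dependence returns, describe it as consistent with co-purified nucleotide.

The evidence for this behavior is indirect and covers very few proteins. Identifying the bound material, or proving its removal, requires chromatography or mass spectrometry of a denatured extract.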